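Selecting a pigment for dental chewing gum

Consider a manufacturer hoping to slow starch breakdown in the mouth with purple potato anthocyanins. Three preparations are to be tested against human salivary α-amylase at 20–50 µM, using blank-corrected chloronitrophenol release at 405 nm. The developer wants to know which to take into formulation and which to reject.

Rejection requires more than an unchanged or increased optical rate. With porcine amylase, black carrot extract gives just such rates at these doses, yet proves inhibitory by calorimetry at 100 µM. Potato pigments and the salivary enzyme need not follow that pattern, but they warrant the same scrutiny.

Equilibrate each preparation at assay pH for one hour before reading it. Since experience differs among laboratories, also compare 0–35 µM chloronitrophenol calibrations in buffer and in the working concentration of pigment, at identical pH. Using the slope obtained in pigment may improve the rate estimate, though it is not an established correction.

The deciding measurement for any preparation that fails to lower the rate is single-injection isothermal titration calorimetry. Hold roughly 1 mM substrate at 37 °C, with and without a verified 100 µM of anthocyanin. Inject enzyme to roughly 5 nM and record until the baseline is regained. Inhibition reduces initial power and extends the reaction. For a ranking at that dose, run all three preparations and cyanidin-3-glucoside under the same conditions, and advance the strongest inhibitor to gum formulation.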